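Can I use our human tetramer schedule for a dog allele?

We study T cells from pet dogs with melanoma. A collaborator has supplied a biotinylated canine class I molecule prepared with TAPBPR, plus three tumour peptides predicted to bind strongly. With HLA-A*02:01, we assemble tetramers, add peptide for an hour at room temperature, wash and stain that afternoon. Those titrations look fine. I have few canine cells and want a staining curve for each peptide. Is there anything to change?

Best answer: Start with overnight loading, and check that TAPBPR has left before you spend any cells.

HLA-A*02:01 can release the chaperone within an hour, but that speed does not carry over to every allele. TAPBPR holds the groove open and weakens peptide binding about a hundredfold. On mouse H-2Dd, even a strong binder leaves chaperone attached after an hour, and half-maximal staining then takes roughly two and a half times as much reagent. Washing cannot rescue this, since only released TAPBPR passes through the filter. That estimate rests on one peptide, and your allele could be fast or slow.

1. Confirm that the empty canine molecule binds TAPBPR, for example by size-exclusion chromatography with a gel of the peak.
2. Assemble the tetramers and reserve some without peptide. Give the others ten moles of peptide per mole of MHC monomer and leave them overnight at 4 °C. Don't count on warmth or extra peptide to save time.
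3. Block spare streptavidin sites with a tenfold molar excess of biotin for one hour at room temperature. Any biotinylated barcodes must go on first.
4. Wash each specificity on its own 100 kDa spin filter with about 1,000 volumes of PBS.
5. Compare the retained protein with the reserved control by SDS-PAGE. Heavy chain, β2-microglobulin, streptavidin and any fluorescent protein should remain, while TAPBPR at 45–50 kDa should be gone. If it is visible, load for longer, verify that the peptide really binds, and wash again.
6. Keep passing preparations at 4 °C for up to three weeks, and combine only those.
7. Titrate on cognate cells beside refolded and irrelevant-peptide tetramers, because one saturating dose can conceal poor loading.

You can return to your afternoon schedule if a time course with this allele shows that the band disappears completely that quickly.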